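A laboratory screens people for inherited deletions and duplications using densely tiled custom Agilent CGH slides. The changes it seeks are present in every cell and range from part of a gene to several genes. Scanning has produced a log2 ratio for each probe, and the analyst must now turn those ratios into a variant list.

A list made at a strict threshold can omit half the real variants yet retain artifacts. Averaging suppresses noise, so ADM-2 scores scale as |mean ratio| × √(probes) / noise, favouring long, shallow drifts over short, real changes. Single-copy changes, however, approach +0.58 or −1 at any length. Therefore, call at threshold 6, accepting two probes and absolute means above 0.3. Require a third of the probes (two in three-probe calls) to reach +0.5 or −0.8, then inspect every profile. Check these provisional cutoffs against known small variants, and never apply them to mosaics or tumours.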